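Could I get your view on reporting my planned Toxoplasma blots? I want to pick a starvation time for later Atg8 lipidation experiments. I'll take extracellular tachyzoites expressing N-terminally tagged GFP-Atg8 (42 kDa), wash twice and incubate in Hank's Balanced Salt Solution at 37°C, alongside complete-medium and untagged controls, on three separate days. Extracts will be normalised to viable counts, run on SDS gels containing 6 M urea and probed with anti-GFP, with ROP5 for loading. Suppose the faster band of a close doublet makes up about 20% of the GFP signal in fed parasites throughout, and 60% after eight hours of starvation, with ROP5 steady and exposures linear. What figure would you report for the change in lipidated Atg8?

The first question is whether the faster band is lipidated GFP-Atg8. Proteolysis of the fusion could also produce a faster species, and the untagged control would not reveal that. However, the usual stable breakdown product is free GFP at about 27 kDa, far from a close doublet near 42 kDa. A misleading fragment would have to lose only a short terminal piece and accumulate specifically during starvation until it was the main form. By contrast, Atg8 conjugated to phosphatidylethanolamine characteristically runs just ahead of the free form in urea gels, and the N-terminal tag leaves the acceptor glycine available. Toxoplasma Atg8 already ends in that glycine, so precursor processing is not a competing explanation. Lipidation is much the likeliest reading, and a glycine-to-alanine mutant could confirm it. A basal 20% is also reasonable, since Atg8 associates with the apicoplast in fed parasites.

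The second question is the denominator. The lipidated share rises from 0.20 to 0.60, but the amount per parasite triples only if total GFP-Atg8 stays constant. If the total halved, for example, the amount would rise just 1.5-fold. Steady ROP5 argues against substantial loading differences, including extra material from dead parasites, but does not fix the level of the fusion. Dividing the summed doublet by ROP5 on the same blots settles this, and the share remains valid either way.

The figure to report is a threefold increase in the lipidated fraction of GFP-Atg8, from about 20% to 60%, or 40 percentage points, after eight hours of starvation relative to time-matched fed parasites. The faster band normalised to ROP5 can be given alongside it. Eight hours is a reasonable choice for the later experiments, provided viability remains good, and the result should be described as accumulation of lipidated GFP-Atg8, since autophagic flux has not been measured.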